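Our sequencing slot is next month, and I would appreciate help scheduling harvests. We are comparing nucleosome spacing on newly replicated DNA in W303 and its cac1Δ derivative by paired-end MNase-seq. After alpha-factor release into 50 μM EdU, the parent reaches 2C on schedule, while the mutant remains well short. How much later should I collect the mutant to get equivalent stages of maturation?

No offset will make those samples equivalent. Unlabelled cac1Δ replicates at roughly normal speed, whereas this much EdU can trigger its checkpoint. That rests on a qualitative observation, so repeat your flow cytometry with and without EdU and check Rad53 phosphorylation.

For the libraries, move both strains to an isotope shift.

1. Make their DNA uniformly heavy at 30°C using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. Arrest for 90 minutes, then wash into light rich medium and maintain alpha factor for another hour.
3. Release without EdU at 23°C. Fix at roughly five-minute intervals between 33 and 60 minutes, plus 80.
4. Put purified MNase fragments in 1.4 g CsCl per gram of Tris-EDTA. Spin vertically for 50 hours at 65,000 rpm, 18 at 50,000 and 3.5 at 28,000.
5. Take about 20 fractions, then dialyse and sequence heavy-light (replicated) and heavy-heavy (unreplicated) DNA.

Verify similar spreading from origins before comparing spacing between fractions. You will miss roughly the first five minutes behind the fork, but avoid stressing one strain selectively.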